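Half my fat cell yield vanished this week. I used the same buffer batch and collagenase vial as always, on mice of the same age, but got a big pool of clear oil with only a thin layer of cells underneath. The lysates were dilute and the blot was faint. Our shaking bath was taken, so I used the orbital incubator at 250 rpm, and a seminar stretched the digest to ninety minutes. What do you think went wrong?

You almost certainly broke the adipocytes during the digest, and the clear oil is their released triglyceride. Shaking at 250 rpm is the likeliest cause, with ninety minutes in collagenase making the cells more fragile. Fewer surviving cells would explain the dilute lysates and faint blot.

- Return to your usual bath settings, or run the orbital at about 100 rpm. Prewarm the buffer to 37°C, since air heats it slowly.
- Check at 30 minutes, then every five to ten. Stop when the suspension is creamy with a few fragments left, usually by 45 minutes.
- Use wide-bore plastic tips, let the cells float in warm buffer, and remove free oil before lysis. Scale the lysis buffer to the cell layer.

A thick cell layer with little oil next time will confirm it. If it is still oily, check the incubator's actual temperature, then split one mince between the bath and orbital for the same duration.

You can concentrate this week's lysates by methanol and chloroform precipitation for a qualitative blot. I wouldn't compare them quantitatively with earlier preps, because large adipocytes break first and the survivors will be skewed towards small cells.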